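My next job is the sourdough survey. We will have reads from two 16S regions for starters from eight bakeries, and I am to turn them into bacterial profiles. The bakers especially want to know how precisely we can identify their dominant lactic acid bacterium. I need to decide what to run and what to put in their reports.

Most people would feed both regions into one reconstruction and read off the dominant species' candidates. That suits the overall profile, but it would conceal any resolution lost by combining. In bacterial mocks, a two-region fit helps on average while leaving a sizable minority of species more ambiguous than their better region does. Whether natural communities such as starters behave likewise is unsettled, so I will expect an average gain without promising it for this organism.

I therefore need two extra runs per starter, one for each region, using the joint run's reads, references and filters. Each time, I will merge groups by species, cut species below 0.1%, and renormalize. Then I will take every candidate for the dominant species, scale the weights p to total one, and compute exp(−Σ p ln p). Smaller means fewer effective candidates.

Each bakery will get the joint profile and three ambiguity values for its dominant bacterium. I will supply the joint candidate list, and wherever one region beats it, include that list too until Sanger sequencing of an isolate settles the name.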